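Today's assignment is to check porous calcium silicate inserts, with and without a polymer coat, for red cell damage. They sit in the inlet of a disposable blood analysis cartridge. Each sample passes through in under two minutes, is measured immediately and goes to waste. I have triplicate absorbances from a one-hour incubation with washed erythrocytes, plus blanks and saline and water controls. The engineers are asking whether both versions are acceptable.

The standard short incubation can miss damage when a reactive ceramic stays with cells and keeps changing their medium. For an implanted scaffold, I'd add 24-hour tubes with their own controls. Here, though, blood touches the insert for under two minutes and is read at once, so an hour already exceeds the real exposure. I'll use the existing data, subtract the blanks and work out 100 × (insert − saline)/(water − saline). If both versions come below 2%, I'll report them as non-hemolytic at one hour, which covers this use.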